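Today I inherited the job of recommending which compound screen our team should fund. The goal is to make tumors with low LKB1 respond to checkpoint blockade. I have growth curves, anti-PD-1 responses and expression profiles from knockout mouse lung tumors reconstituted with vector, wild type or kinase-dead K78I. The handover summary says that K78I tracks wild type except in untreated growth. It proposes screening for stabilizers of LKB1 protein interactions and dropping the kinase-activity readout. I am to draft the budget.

Approving this as written could discard the very readout that matters. The proposal assumes that whatever K78I restores needs no catalysis, but that mutant is reported to retain roughly 10% activity. Such a remnant can support near-normal transcription and anti-PD-1 sensitivity without slowing growth. The growth curves therefore cannot certify that the enzyme is dead. If a little activity is enough, modestly raising it might be exactly what we want.

I will budget for a deciding experiment first.

First, we make a D194A line and compare it with vector, wild type and K78I, with the three proteins equally expressed. Losing the magnesium-binding aspartate inactivates the enzyme, and I expect its transcriptome to look like the knockout's.

Second, we measure phospho-AMPK or phospho-SIK over the vector background. A ladder of wild-type lysate in knockout lysate must show that signals under 10% are visible.

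Third, I score growth, treatment benefit and transcription individually as (mutant − vector)/(wild type − vector). For transcription, I use log values of genes that wild type clearly shifts. I must not read these scores as percent activity, since outputs can plateau.

Fourth, I tie the funding to the pair of mutants. If both restore drug response, a screen aimed at noncatalytic function has support. If only K78I does, low activity probably suffices, and the kinase readout stays. An outcome that neither restores probably demands more activity.

Fifth, before trusting any failure to rescue, we check the mutant's localization and partner binding. A constitutively active substrate that rescues the knockout would strengthen the catalytic case.

The thresholds are inferred rather than titrated, and the evidence on D194A concerns transcription, so its anti-PD-1 arm is essential. For now, my memo will call K78I hypomorphic and leave the mechanism open.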